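Dear Anjali,

How can a country lower its heart attack mortality without saving anyone? It need only bill deaths in the emergency department as outpatient visits. Those patients disappear from inpatient statistics, and its hospitals outperform a neighbour's on paper, even with identical diagnostic definitions.

A culture can lose its successes just as quietly. Cells from the adrenal tumour pheochromocytoma wander out of their gel dome and build organoids beyond it, so photographing the dome alone undercounts them. In each case a boundary drawn for convenience helps determine the answer.

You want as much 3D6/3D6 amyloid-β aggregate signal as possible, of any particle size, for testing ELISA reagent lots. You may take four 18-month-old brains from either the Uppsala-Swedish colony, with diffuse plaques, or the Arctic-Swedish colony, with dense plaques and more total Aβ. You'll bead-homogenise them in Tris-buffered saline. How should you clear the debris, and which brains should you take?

Clearing debris draws just such a boundary, and material in different forms will fall on different sides of it. Your supernatant is the hospital ward or the dome, and whatever sediments goes unseen. Take the brains with the most Aβ and you may discard their advantage with the plaque cores. Spin very hard and you will also lose large aggregates that you could have used. You, however, are free to place the boundary where it suits you.

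Decide on compactness and force at once. Diffuse deposits probably disperse during homogenisation, and aged Uppsala-Swedish brain gives the stronger signal at 16,000 g, although the weaker at 100,000 g. Take those brains, homogenise at 1:5, and spin for one hour at 16,000 g and 4 °C. Measure the yield by dilution series. Treat the extract as a suspension, mixing as you dispense and never clarifying it again.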